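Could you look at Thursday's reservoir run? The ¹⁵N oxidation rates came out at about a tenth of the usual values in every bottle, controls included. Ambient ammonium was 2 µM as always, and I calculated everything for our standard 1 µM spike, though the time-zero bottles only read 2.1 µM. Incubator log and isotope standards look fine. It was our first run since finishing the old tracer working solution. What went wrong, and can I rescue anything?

Your new working solution is probably about ten times too dilute, since the spike added only 0.1 µM. That gives about 4.8% labeling rather than the assumed 33%, explaining most of the drop.

1. Keep that solution, measure its ammonium and check the dilution record. If it is correct, suspect the pipette setting or spike volume.
2. Recalculate the labeled fraction from the measured concentration and volume added, since the difference between 2.1 and 2.0 µM is too imprecise. Expect rates about sevenfold higher. If the volume is doubtful, measure ammonium ¹⁵N in leftover time-zero filtrate.
3. Make and assay a fresh solution before the next run.

The rates are probably usable if enrichment clearly exceeds time zero. Flag them, because 2.1 µM ammonium may support slower oxidation than your usual 3 µM.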